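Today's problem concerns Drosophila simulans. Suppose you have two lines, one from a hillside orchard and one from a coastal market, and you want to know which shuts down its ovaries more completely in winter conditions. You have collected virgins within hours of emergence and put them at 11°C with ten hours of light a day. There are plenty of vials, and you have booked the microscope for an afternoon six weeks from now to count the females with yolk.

You will need more afternoons. In the close relative D. melanogaster, newly eclosed females treated this way start without yolk, yet roughly half have some within one or two weeks. Yolk is rarest near three weeks and returns in about half by six to nine weeks, with no warming at all. Deep arrest is a temporary window. If your lines behave similarly, a week-six count could confuse a line that never arrested with one that arrested and resumed.

That curve rests on limited evidence and may not hold in simulans, so locate the minimum in each line yourself. Dissect at weeks 0, 1, 2, 3, 4, 6 and 9. At each date, take at least four independent vials of about ten females per line.

Call a female positive if any egg chamber has reached stage 8 or beyond, and keep that cutoff throughout. Since one chamber is enough, also write down the most advanced stage and any degeneration. For a positive fraction p among n females, the standard error is sqrt(p(1−p)/n). Near one half, forty females give a 95% margin of about fifteen percentage points, before variation between vials.

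Next, check your scoring. Newly eclosed females should lack yolk, and females kept for a week at 25°C should all have it. Rewarm a spare group after three weeks to confirm reversibility. In melanogaster, you would expect some mature eggs within a week.

Now plot both curves and compare when each reaches its minimum, how low it falls and how long it stays down. A fall suggests resorption but cannot prove it, because every date uses different females. Nor can this design separate cold from day length. It does tell you whether your lines differ in the depth of arrest or in its duration.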